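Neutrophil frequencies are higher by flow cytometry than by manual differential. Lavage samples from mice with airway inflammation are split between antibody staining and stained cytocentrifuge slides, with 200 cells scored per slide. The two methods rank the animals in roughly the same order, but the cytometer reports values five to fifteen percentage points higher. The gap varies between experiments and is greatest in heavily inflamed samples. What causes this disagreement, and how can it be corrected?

The likeliest cause is a gating bias, with the cytometer counting too few macrophages in the denominator or too many other cells as neutrophils. Slide errors can add to it. Scoring 200 cells gives a 95% margin of up to seven percentage points, but that would not produce a consistent direction.

Check the denominator first. Activated macrophages are large and autofluorescent, so they are easily lost off scale or through tight scatter, singlet and viability gates. Lower the scatter gain, include all live CD45-positive cells, and set the viability threshold against an unstained inflamed sample. Macrophages also stick and clump, so use polypropylene tubes and cold buffer containing 2 mM EDTA.

Next, examine the neutrophil gate. Gr-1 also labels inflammatory monocytes, and eosinophils can express some Ly6G, so contamination rises with inflammation. Block Fc receptors, use clone 1A8, identify macrophages and eosinophils with CD11c and Siglec-F, and then gate Ly6G-high, CD11b-positive cells. Inspect any cells bright for both Ly6G and Siglec-F before excluding them, as some are neutrophils.

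The slides may also undercount. Loading a fixed volume overcrowds inflamed samples, while smudged neutrophils get skipped and immature forms resemble monocytes. Load about 50,000 cells in buffer containing protein, spin promptly at about 500 rpm for five minutes, and score 400 cells blind across the whole spot.

The quickest way to distinguish these is to compare each cell type in your existing data. A macrophage deficit with an unchanged neutrophil-to-lymphocyte ratio suggests a denominator problem, whereas excess neutrophils matched by missing eosinophils or monocytes suggests misclassification. Then make slides before and after antibody staining from a few inflamed samples, since a shift reveals losses during washing. If the gap persists, sort the neutrophil gate and check its morphology.

Avoid a correction factor, because the bias varies. Use the validated flow panel as the primary measure, report absolute counts alongside percentages, and keep slides as a check.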